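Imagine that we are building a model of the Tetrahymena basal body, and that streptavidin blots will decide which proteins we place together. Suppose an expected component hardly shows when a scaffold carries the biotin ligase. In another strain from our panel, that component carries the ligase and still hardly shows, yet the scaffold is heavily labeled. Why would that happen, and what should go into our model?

A blot is no ruler. We know that γ-tubulin gives exactly this pattern with CDK5RAP2, using BirA* in isolated Dictyostelium centrosomes. Even there, the reason is unsettled. Perhaps it takes up biotin badly, perhaps little is present, or perhaps labeled molecules leave for the fraction we throw away. The bands cannot tell us which.

So before omitting any faint component from our model, we consult the strain where it is the bait. Does that fusion sit at the basal body? Does it label a separate scaffold band above the ligase-only control? Then we trust the construct and draw the two as neighbors.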